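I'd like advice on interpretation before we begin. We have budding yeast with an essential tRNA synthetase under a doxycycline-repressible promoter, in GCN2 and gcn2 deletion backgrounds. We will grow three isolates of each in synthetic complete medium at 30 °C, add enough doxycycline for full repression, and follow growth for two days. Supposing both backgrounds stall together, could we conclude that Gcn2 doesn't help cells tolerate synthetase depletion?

Consider how much room your test leaves for one strain to do better. It shuts off something that every cell requires. Compensating pathways probably work by making the most of what is left, so when almost nothing is left, their presence may make no visible difference.

Full repression could stop your cells however useful Gcn2 is during a milder shortage. You could say that it gave no detectable benefit at that dose, but the broader claim might be a false negative. Worms offer a warning: gcn-2 mutants can match wild type under strongly induced arginyl-tRNA synthetase RNAi, yet die sooner under weak induction. Whether your yeast behave similarly needs checking.

Treat depletion as a dose, and find the partial range before ruling out a role. Run threefold doxycycline dilutions on the GCN2 strain, and choose two concentrations that slow it clearly but modestly. Compare both backgrounds there, each against its own untreated growth, and verify that synthetase transcript falls similarly. If Gcn2 is protective, the deletion should lose proportionally more growth at those intermediate doses.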